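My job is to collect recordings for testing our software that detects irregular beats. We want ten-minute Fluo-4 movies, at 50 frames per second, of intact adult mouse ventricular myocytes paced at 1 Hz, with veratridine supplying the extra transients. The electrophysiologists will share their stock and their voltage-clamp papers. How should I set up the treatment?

Those papers measure an immediate action with everything downstream held still, whereas I want a downstream event in a system left free. A slight push, repeated every cycle, can add up to far more than its size suggests.

Without a pipette controlling voltage and sodium, a few modified channels probably load the cell with sodium, and hence calcium, beat by beat. Copying a micromolar dose would give me movies of dying cells, with few beats to classify.

In cells like mine, about 20 nmol/L can bring on unpaced transients within minutes, a hundredth of a clamp dose or less, and higher doses overload them irreversibly. The evidence for that figure is thin, so I'll pilot it, log stimulus times and count off-stimulus peaks by hand. Regular cells get a little more, and signs of hypercontracture mean less, until extra events persist and cells last ten minutes.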